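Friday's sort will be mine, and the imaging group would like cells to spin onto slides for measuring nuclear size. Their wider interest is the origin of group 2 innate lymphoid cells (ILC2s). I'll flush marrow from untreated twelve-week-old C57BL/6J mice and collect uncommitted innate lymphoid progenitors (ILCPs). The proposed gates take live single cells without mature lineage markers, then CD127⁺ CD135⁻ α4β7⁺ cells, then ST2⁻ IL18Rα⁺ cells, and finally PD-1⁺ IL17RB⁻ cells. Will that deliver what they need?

The step that deserves a moment's thought is requiring the integrin α4β7. In resting adult C57BL/6J marrow, both early and late ILC2 precursors have little of it on their surface, so a positive gate recovers only part of those populations. Had the request been for late precursors, I would take lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. I would also omit the integrin requirement unless counting with and without it showed a small loss.

But the slides are for ILCPs, and in this very marrow ILCPs are α4β7-high. The gate keeps the cells I'm after. Any ILC2 precursors that it discards are IL17RB⁺, so my last step would reject them anyway.

The rest of the scheme fits too. It removes ILC2s by ST2, which is the better choice because CD25 misses about one in twenty ST2⁺ ILC2s. Taking PD-1⁺ IL17RB⁻ cells then separates ILCPs from the double-positive early precursors.

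I'll sort on Friday with the gates as proposed, α4β7 included, and hand the cells over for imaging.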